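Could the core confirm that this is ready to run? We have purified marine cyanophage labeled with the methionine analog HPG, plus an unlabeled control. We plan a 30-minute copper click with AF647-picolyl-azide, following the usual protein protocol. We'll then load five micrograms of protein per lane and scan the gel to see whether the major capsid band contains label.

A brief reaction on virus particles did catch my eye. Tiny objects carry few dye molecules, so when each must be detected by itself, ordinary staining can leave it buried in noise. That is why we start virion sorting jobs with six hours under argon and only 0.1 µM dye.

The difficulty depends on measuring particles one at a time, however, and your gel never does that. The major capsid band pools protein from billions of virions, and the scanner reads their combined fluorescence. No individual particle has to clear a threshold, so this is ordinary in-gel detection of an abundant protein.

Please go ahead with the 30-minute click as written. Remove the free dye as usual, load equal amounts of labeled and control protein side by side, and scan them together.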